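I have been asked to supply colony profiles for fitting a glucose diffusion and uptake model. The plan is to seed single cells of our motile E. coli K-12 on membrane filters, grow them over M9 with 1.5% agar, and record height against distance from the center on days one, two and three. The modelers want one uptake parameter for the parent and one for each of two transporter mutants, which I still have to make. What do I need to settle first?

Height against radius only makes sense if a colony looks the same in every direction, so the parent strain comes first. My instinct is that agar this hard takes flagella out of the picture. Yet there is a motile K-12 strain whose single cells give visibly lopsided colonies within a day on filters over 1.5% agar. Without flagellin (ΔfliC), that strain gives symmetric, reproducible ones. If I average around a lopsided colony, the fit could absorb the distortion into the uptake parameter.

Our line may behave differently, and finding out is cheaper than rebuilding strains. I will grow about 20 colonies on our own filters and medium and compare roundness and size at 24 hours and on the later imaging days. Round, consistent colonies would let me keep the wild type. Irregular ones mean growing a matched ΔfliC strain beside it and switching if that is rounder and less variable.

I would lose motility and one matrix component, but the model asks about neither. I am planning on ΔfliC for the control and both mutants, with construction starting once the pilot is read.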